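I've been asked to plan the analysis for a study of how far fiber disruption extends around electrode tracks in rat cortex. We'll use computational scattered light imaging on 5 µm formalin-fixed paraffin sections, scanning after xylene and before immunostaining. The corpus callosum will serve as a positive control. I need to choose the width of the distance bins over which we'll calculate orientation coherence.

Before choosing bins, I notice that we measure midway through a procedure designed for something else, just after the tissue's filler has been dissolved. Scattering needs local contrasts in refractive index, and the filler may help create them. If they fade, fitted directions become random, and random directions look like damage.

Our filler is paraffin, which probably does add contrast around fibers. Without it, unstained gray matter orientations drown in noise while white matter stays readable. So the callosum would pass, healthy cortex would score as disrupted, and I might find no outer edge to the injury at any bin width. Scanning after staining offers only partial recovery.

I'll ask for the scans to be made in paraffin, when scattering is strong and cortex gives orientations too. We'll dry below the melting point, clean the glass, and fix the exposure on a waxed section for the whole rotation. There isn't much evidence behind this yet, so my positive control will be cortex far from the track, which should show paired peaks and consistent directions in adjacent sections. I'll size the bins from the variability there, and only then release the slides for dewaxing.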